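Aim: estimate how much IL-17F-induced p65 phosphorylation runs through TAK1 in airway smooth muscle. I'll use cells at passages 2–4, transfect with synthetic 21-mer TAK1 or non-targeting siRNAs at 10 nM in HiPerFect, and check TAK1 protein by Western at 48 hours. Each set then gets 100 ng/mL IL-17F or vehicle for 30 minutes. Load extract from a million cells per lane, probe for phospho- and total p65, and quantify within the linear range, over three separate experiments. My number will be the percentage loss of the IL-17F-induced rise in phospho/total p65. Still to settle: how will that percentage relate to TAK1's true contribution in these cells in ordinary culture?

Both sets are transfected, so extrapolating to ordinary culture assumes that lipid and RNA leave p65 signalling largely intact. That is reasonable here. Synthetic 21-mers at 10 nM are weak innate stimuli, any brief activation should have subsided by 48 hours, and each set has its own vehicle baseline subtracted. The non-targeting set shares any remaining reagent effect.

The percentage should therefore approximate TAK1's contribution at 30 minutes, erring low to the extent that residual TAK1 still signals. With strong depletion on the Western, it is a fair, somewhat conservative estimate. I'll report it beside the knockdown efficiency for each experiment, without scaling it up, since kinase abundance and output need not be proportional.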